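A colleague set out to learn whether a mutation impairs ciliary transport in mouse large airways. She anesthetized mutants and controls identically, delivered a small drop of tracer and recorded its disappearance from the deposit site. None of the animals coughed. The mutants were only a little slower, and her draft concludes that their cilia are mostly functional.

That conclusion does not follow. Quiet exhalation alone can produce about four fifths of normal clearance. Because it takes over when cilia stop, it cannot be deducted as a constant.

She should repeat the assay, delivering tracer and imaging immediately after euthanasia, with bodies held at 37°C. Normal transport mostly persists then, whereas complete ciliary failure gives nearly none. Dividing the mutants' initial clearance slope by the controls' gives the fraction retained.

Evidence across laboratories is mixed, so she should verify this using normal and known immotile mice, both breathing and euthanized.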